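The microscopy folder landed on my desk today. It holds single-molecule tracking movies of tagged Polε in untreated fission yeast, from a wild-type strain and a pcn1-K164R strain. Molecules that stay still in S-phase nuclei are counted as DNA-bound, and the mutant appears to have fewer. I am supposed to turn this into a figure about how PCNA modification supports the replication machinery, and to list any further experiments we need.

Any measurement from K164R cells reflects two changes, a lost modification site and an altered clamp. Tracking single molecules cannot separate them. Deleting the ubiquitin ligase Rad18 or the SUMO ligase Pli1 does not detectably lower bound Polε, and rad18Δ barely slows bulk replication. My provisional legend should therefore call the allele probably hypomorphic, meaning partly defective, and claim nothing about modification.

Here is what I need to do.

1. Most importantly, I'll cross the tag into rad18Δ, pli1Δ and rad18Δ K164R, and image them beside the original pair. Labs have had mixed results, so I need to see the pattern myself.
2. I'll score S-phase entry apart from progression, so that I compare cells at the same stage.
3. I'll assign a defect to ubiquitylation only if rad18Δ and K164R share it and the double is no worse. Anything confined to K164R goes down as an allele effect, and rad18Δ becomes my working strain.
4. To find its subtler defect, I'll run synchronous BrdU time courses in labelling-competent strains. Global progress, G, is each dot-blot signal over the signal after replication ends.
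5. I'll sequence BrdU immunoprecipitates and divide depth-normalised counts by unreplicated input in roughly 300 bp bins. Then I'll multiply by G and divide by each bin's fully replicated value.
6. I'll fit cumulative normal curves against G and compare strains at 0.25, 0.5 and 0.75. Late regions between origins should lag while early origins keep pace. Hydroxyurea-treated cultures will check origin usage.
7. I'll look for less chromatin-bound PCNA in late S phase and more S1-sensitive gaps, and measure ubiquitylation in denaturing extracts, since native ones lose it.

Retaining PCNA so Polδ can finish Okazaki fragments remains a model, as reduced Polδ binding in rad18Δ has been visible only under hydroxyurea. Nor will my single deletions exclude redundant or other modifications.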